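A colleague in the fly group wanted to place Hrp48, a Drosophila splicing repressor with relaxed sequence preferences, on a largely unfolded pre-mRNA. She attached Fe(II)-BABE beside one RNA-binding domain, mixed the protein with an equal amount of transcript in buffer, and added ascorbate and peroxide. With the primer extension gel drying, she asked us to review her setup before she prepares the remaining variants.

Most people would start with purified components too, to avoid scavenging radicals. However, bare RNA lets Hrp48 cut at many incidental sites. She should try 9% splicing-competent fly nuclear extract with 1 mM ATP and 20 mM creatine phosphate, raising the conjugate to about 1 µM on 0.1 µM RNA. Extract proteins probably mask the incidental sites, so real contacts can stand out despite scavenging. Evidence comes qualitatively from one system, so she should probe with and without extract, judging each against its own mock-conjugated cysteine-free control.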